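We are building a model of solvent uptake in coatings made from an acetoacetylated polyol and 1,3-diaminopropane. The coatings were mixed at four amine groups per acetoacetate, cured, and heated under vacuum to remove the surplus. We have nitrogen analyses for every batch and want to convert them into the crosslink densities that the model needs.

Start from what contributes nitrogen. Per acetoacetate site, let B count bridging diamines and S count singly attached ones. Nitrogen per site is N = 2B + 2S, so B = N/2 only if stripping eliminates S.

Longer diamines approach that limit, and their Tg plateaus. Singly attached 1,3-diaminopropane can apparently attack its own enamine, forming a six-membered aminal that survives stripping and bridges nothing. Tg then falls with excess feed even when N is near one.

This mechanism is probable rather than proven, so obtain the model's crosslink densities from rubbery modulus, including a reference coating mixed at 1.0–1.2 amines per acetoacetate.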